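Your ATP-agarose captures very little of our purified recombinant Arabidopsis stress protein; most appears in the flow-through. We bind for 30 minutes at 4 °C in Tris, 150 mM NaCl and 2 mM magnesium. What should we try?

Try removing any bound nucleotide, then binding warmer and longer in less salt. Proteins such as Hsp70 often purify with ADP or ATP in the site. Dialyze overnight against buffer with 5 mM EDTA, then desalt into 25 mM Tris pH 7.5, 50 mM KCl, 10 mM MgCl2 and 1 mM DTT. Rotate about 50 µg with 25 µL of equilibrated resin for two hours at room temperature. Wash briefly, since weak binders leak off, and elute with 10 mM MgATP.

If that fails, suspect the linkage. ATP can be attached through its base, ribose or terminal phosphate, and your protein may need that part free, so compare a differently linked resin. The protein could also be aggregated, which gel filtration will reveal, or simply not bind ATP. Small heat shock proteins, dehydrins and some universal stress proteins would not be expected to.

To distinguish these, run a known binder such as Hsp70 alongside your protein, each with and without 5 mM free MgATP. Check input, flow-through, eluate and boiled beads on a gel. Capture blocked by ATP indicates specific binding, while failure of the control points to the resin, which should then be replaced.

If only the control binds, test your protein in solution by thermal shift or calorimetry before buying more resin.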